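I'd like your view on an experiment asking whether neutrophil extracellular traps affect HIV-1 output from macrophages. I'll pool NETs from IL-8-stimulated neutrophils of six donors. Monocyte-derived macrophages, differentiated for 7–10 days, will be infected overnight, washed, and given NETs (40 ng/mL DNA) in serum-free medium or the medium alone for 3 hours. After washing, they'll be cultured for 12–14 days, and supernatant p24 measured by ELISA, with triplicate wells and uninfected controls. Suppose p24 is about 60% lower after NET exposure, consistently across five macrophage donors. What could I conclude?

Let's imagine we called this antiviral and were wrong. What would our controls have missed? The obvious candidate is cell loss, since p24 per well depends on how many macrophages remain, and uninfected wells read blank whether alive or dead.

To explain the result, we would need to lose something like half the producing cells. NET histones can kill, but generally at around ten micrograms per millilitre or more. With 40 ng/mL DNA we have roughly a similar mass of histone, hundreds of times less, and we wash it off after three hours. Macrophages are robust cells that routinely clear NETs, and both arms share the serum withdrawal and washes. Killing on that scale is unlikely, and an endpoint cell count would document it cheaply.

Could NETs simply have trapped the inoculum? We add them after overnight infection and washing, so initial entry has largely happened.

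We can therefore conclude that brief exposure to this NET preparation after infection reduces HIV-1 p24 output by about 60% across five macrophage donors, most likely through real inhibition of production or spread. We haven't yet identified the active component or the affected step, and the pooled preparation doesn't tell us how neutrophil donors vary.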